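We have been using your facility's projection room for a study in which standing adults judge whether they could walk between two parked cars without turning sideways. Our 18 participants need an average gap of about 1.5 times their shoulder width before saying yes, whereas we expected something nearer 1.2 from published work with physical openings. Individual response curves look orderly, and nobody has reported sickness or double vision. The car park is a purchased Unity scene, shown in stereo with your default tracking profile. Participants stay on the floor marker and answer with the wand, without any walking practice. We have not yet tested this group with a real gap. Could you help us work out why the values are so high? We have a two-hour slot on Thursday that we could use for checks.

My best bet is a mismatch between the gap you log and the gap people see. Your excess is only about 13 cm, and orderly curves suggest a consistent bias.

Before Thursday, check the cars against a one-metre Unity cube. They should be about 1.8 m wide, and your logged gap should be the narrowest clearance, including mirrors. If only the logging is wrong, you can recalculate your existing thresholds.

Spend the first half hour on our default profile. Compare camera height above the virtual tarmac with measured eye height for a short and a tall person, since a high viewpoint makes gaps look narrower. Set each person's eye separation, then check through the tracked glasses that real and virtual metre sticks line up. Correct any offset before continuing.

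Use the remaining time to test three or four people on the cars, plain virtual panels and a real gap between partitions, matching distance and instructions and varying the order. High values for cars alone suggest a sensible allowance for paintwork. High values for both virtual versions point to the display, where practice with feedback may help. If all three are high, clarify that you mean just possible, and check that shoulders were measured at their widest.

If a virtual excess survives calibration, report it against a real-gap baseline from your group.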